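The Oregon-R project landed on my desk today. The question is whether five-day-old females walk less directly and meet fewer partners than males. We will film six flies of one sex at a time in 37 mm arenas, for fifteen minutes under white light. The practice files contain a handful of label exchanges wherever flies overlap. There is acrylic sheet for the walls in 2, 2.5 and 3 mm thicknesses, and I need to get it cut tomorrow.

The 2.5 mm sheet looks like a sensible compromise, but what would it buy me? It might prevent some swaps, and my question hardly depends on who is who. I will average over all six flies and use each video as one observation, then hand-correct a few to confirm that the averages hold, especially partner counts.

Lost headroom is harder to repair. At 2 mm, flies still walk, yet their paths bend more and they meet fewer partners. Those are precisely my outcomes. The locomotor shift is nearly half as large again in females, probably because of their size, so I could build the expected sex difference into the apparatus. I have no grounds for thinking 2.5 mm escapes this.

I will use the 3 mm sheet for both sexes. I will also split results into edge and centre where the wall occupancy peak ends, roughly 3 mm in, because overall means can mask central changes. Nothing establishes 3 mm as ideal for every strain, so unusually large females would call for piloting both sexes at a second height.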